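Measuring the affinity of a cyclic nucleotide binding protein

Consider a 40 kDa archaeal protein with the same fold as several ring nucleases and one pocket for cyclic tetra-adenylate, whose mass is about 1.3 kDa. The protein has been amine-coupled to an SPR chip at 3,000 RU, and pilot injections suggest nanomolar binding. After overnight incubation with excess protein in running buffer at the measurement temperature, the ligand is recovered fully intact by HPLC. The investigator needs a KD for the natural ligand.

With proteins of this family, first ask whether bound ligand can leave by any route other than dissociation. Some ring nucleases assemble into active oligomers on a crowded chip and cut their ligand. The products wash away, the fit counts their loss as dissociation, and binding appears too weak. Such proteins call for progressively sparser surfaces and a non-cleavable analogue.

Here, however, the ligand survives a night with excess protein under the conditions of the measurement. There is no turnover to inflate the off-rate, so an ordinary experiment on the existing surface is appropriate.

1. Calculate the expected maximum response as immobilised RU × ligand mass/protein mass. This is 3,000 × 1.3/40, or about 98 RU. Expect somewhat less in practice, because random coupling inactivates some sites.
2. Prepare an activated and blocked reference cell, and dilute the ligand in running buffer to minimise bulk refractive index shifts.
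3. Run buffer cycles until the baseline is stable, keeping the last ones as blanks.
4. Perform single-cycle kinetics with threefold steps spanning roughly 0.1 to 200 nM. Begin with 120 s injections and 600 s of dissociation, extending the latter if the decay is too small to measure.
5. Subtract both the reference response and a blank cycle. Fit a 1:1 model and calculate KD = koff/kon.
6. Make the routine quality checks. Residuals should show no systematic pattern, the fitted maximum should be plausible, and the concentrations should bracket KD. Repeat at a second flow rate to look for mass transport limitation.
7. Replicate with fresh ligand dilutions, and report the rate constants and KD with their uncertainties, the buffer and the temperature.

If these checks are satisfactory, the fitted KD can be reported as the protein's affinity for its natural ligand.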